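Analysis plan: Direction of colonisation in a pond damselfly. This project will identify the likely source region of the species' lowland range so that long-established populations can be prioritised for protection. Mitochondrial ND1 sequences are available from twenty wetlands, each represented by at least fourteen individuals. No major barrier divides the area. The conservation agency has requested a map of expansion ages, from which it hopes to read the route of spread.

Ages will be mapped only after we establish that they refer to the same event. Where mismatch distributions contain two nonzero peaks, a single spatial expansion fit can go unrejected while dating whichever peak is locally dominant. An apparently ancient wetland may share its neighbours' history entirely.

We will first inspect observed and fitted curves for all polymorphic wetlands, then check whether peaks in the pooled distribution recur locally. One consistent peak with adequate fit will be reported as τ with bootstrap limits.

Two recurring peaks, or two groups of τ, will trigger spatial coalescent simulations of one and two expansions, with 1,000 replicates each and matched samples. We will compare means, 95% envelopes and individual replicates. If a shared history reproduces the scatter among wetlands, τ will not be used to rank them.

Supported peaks will be dated separately as mode × generation time/(2 × per-generation mutation rate of the whole fragment), across plausible rates. Because two-event dating is little tested, recommendations will await nuclear markers and haplotype mapping for contact zones.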